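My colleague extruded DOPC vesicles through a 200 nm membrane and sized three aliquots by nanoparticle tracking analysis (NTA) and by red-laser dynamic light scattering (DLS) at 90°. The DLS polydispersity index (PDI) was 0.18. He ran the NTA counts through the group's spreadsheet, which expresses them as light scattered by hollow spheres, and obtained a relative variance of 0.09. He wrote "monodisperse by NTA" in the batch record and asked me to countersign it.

Putting both instruments on an intensity basis is the natural move, but it typically leaves the NTA relative variance around 40% under the PDI without reconciling the means. The likely cause is that, with these optics, the hollow-sphere weight favours diameters near 225 nm and suppresses both tails. His 0.09 is therefore no evidence of monodispersity, and I would not countersign yet.

He should return to the tracks and fit a number distribution by iterative maximum likelihood, starting flat and ending when chi-squared for the mean squared displacement histogram shifts by less than 1%. With pᵢ as the fraction of vesicles at diameter dᵢ, he needs m = Σpᵢdᵢ and RV = Σpᵢ(dᵢ − m)²/m², with no scattering factor.

RV will usually land within 0.05 of the PDI, and m between the DLS cumulant diameter and about 20% below it. The record should show both pairs for every aliquot, with their weightings, and judge uniformity on RV and PDI jointly. At present, the PDI argues against his label.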